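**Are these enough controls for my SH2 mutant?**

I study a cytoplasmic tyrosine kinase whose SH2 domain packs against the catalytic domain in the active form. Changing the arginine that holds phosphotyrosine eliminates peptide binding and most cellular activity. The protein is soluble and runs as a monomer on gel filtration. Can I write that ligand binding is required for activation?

Not yet. One substitution can have two effects: emptying the pocket and unsettling the surface that switches the kinase on. Either could lower activity in a perfectly soluble monomer.

Look at the domain with nothing bound, so that differences cannot come from ligand occupancy. Run ¹H-¹⁵N HSQC on labelled wild-type and mutant SH2 at the same concentration and temperature in the same buffer. Good dispersion only tells you it folds. You need to compare every assigned peak, using Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Highlight missing peaks and those roughly two standard deviations beyond the background of small shifts, then see where they sit in the active structure.

If they stay around the pocket, a selective binding defect is reasonable. If they extend to the interdomain contact, write "an intact pocket is required and appears coupled to the interface", and put other substitutions through the same check.

This concern rests on limited evidence, so your mutant may be fine. Also, charge changes affect chemical shifts, so interface shifts raise doubt without demonstrating weaker packing.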